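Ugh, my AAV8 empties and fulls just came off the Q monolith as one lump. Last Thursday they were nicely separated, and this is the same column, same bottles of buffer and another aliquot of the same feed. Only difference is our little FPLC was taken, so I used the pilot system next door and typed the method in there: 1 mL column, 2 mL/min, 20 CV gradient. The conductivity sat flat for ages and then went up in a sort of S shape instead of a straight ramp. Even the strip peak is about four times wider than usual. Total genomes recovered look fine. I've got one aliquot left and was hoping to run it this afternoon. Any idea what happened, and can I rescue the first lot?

Almost certainly the pilot system's mixer and tubing are too big for a 20 mL gradient. That volume delayed and rounded the ramp, and the large flow path after the column remixed your peaks, hence the wide strip. The column should be fine.

Run the last aliquot only on the little FPLC, even if that means tomorrow. If you must use the pilot, bypass its mixer, shorten and narrow the tubing, and use premixed salt steps based on Thursday's elution conductivities, checking for sharp steps in a blank first.

The first lot should be rescuable. Pool it, neutralize it now and refrigerate with 0.001% poloxamer. Just before rerunning on the little system, dilute with buffer A to your usual loading pH and conductivity, typically five- to tenfold. Expect to lose some yield.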